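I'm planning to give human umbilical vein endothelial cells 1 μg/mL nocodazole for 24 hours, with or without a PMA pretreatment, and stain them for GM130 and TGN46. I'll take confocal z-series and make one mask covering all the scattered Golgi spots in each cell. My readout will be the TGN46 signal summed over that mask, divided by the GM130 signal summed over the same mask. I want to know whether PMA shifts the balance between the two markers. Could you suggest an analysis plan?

Your planned readout will do the job. In cultured endothelial cells, nocodazole can leave mini-stacks paired as well as single, so calling every spot one stack undercounts stacks and inflates the amount in each. Results on this differ between labs, and anyone who needs per-stack values should check spot length against intensity in their own cells.

You, however, are summing two markers over the same objects. Two stacks contribute the same signal to those sums whether they are outlined together or apart, and the number of stacks never enters your calculation.

Acquire both conditions with identical settings, avoid saturation, and use single-stained controls to check for bleed-through. Subtract background in each channel and build every mask by the same rule, making sure it covers both markers. For each cell, divide summed TGN46 by summed GM130, then compare the conditions across independent cultures.

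Report the result as a TGN46-to-GM130 ratio per cell, and go ahead without any adjustment for pairing.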